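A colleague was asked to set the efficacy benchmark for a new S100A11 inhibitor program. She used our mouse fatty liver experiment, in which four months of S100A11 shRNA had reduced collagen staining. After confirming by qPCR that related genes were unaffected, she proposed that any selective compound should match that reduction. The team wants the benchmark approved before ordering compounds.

This benchmark may be too demanding. Long-term S100A11 silencing can also lower S100A10 protein, which escapes qPCR and short culture tests. That loss can itself reduce fibrosis, while possibly concealing tumor protection.

Before approval, she should blot both proteins in treated and control livers with paralog-specific antibodies, since the effect may not hold in every model. If S100A10 is reduced, she should restore it during knockdown and base the benchmark on that group. She should also silence S100A10 alone to learn its effect on fat here, because results across labs are mixed.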